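A target that an agent cannot reach looks just like a target that does not respond. Hepatitis E virus, for example, can leave cultured cells wrapped in membrane, even when it lacks the protein that normally arranges the wrapping. Antibodies cannot touch the shell beneath, so positive sera test negative until detergent strips the virus.

Similarly, spectroscopists amplify magnetic resonance signals from fungal walls with a dissolved radical. Soaking can give no gain, probably because the radical cannot get among the tightly packed polymers, whereas grinding works. In both cases, a good reagent appears useless.

Consider a case from food microbiology.

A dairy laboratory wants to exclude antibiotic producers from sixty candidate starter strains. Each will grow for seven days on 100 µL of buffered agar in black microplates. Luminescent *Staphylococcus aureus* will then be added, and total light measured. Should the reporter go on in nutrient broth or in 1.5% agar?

The second option also puts material between agent and target. The antibiotic corresponds to the antibody or radical, and the overlay to the membrane or packed wall. Reporter cells can die above a producer yet survive around the edge, probably because hydrophobic compounds move poorly through agar. Since uninhibited light is at least a thousand times background, even 1% remaining could get a producer cleared for use.

This barrier needs no stripping or grinding, because it can simply be left out. Add 100 µL of reporter in broth at 5 × 10^5 CFU/mL, incubate humidified at 30°C, and read at 24 and 48 hours. Nonproducers can dim the reporter by competition, so flag strains for confirmation only when light is at or below the blank mean plus four standard deviations.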